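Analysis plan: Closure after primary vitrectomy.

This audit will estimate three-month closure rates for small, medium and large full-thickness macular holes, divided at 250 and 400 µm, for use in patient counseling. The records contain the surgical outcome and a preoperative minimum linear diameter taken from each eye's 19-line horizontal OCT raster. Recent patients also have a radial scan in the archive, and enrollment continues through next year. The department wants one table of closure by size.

Every recorded diameter comes from a horizontal section. The intended quantity is the waist of the hole along its widest meridian, which lies away from horizontal roughly three quarters of the time. We therefore expect readings to average about 50 µm low, placing some holes in too small a group and potentially shifting each group's closure rate.

1. New patients will receive both the raster and about 24 manually centered radial sections, with a fixation target for the fellow eye. Decentered scans, including archived ones, will be rejected.
2. Graders masked to outcome will select the widest meridian at 1:1 µm scaling and measure its narrowest gap parallel to the pigment epithelium, excluding any operculum. They will divide the perpendicular gap by this value, taking ratios near one as round.
3. In eyes with both scans, we will calculate the mean radial-minus-horizontal difference and check whether it varies with size. If pairs are too few, we will use 45 to 50 µm, an allowance that may not transfer to our device.
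4. We will add the offset to raster-only readings, except for holes shown to be round. Holes within about 40 µm below a cutoff will generally move up. Since individual differences have a standard deviation near 60 µm, each record will show raw value, scan mode and probable group.
5. Masked readings will be repeated weeks later. We will plot differences against means and report twice the standard deviation of the differences, expecting about 25 µm for experts, up to 60 µm for trainees and 60 to 80 µm between graders. Agreement cannot exclude a shared scan bias.
6. The table will show closure under both the revised and the unadjusted horizontal groupings. Only the latter will be compared with trials that measured horizontally. We will not assume that radial sizing predicts closure better.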